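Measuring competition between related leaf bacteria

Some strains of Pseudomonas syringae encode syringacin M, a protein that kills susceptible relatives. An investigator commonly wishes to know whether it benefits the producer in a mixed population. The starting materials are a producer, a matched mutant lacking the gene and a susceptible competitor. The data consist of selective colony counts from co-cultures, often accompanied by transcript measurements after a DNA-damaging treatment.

A quick reading of high transcript levels and unchanged competitor counts would wrongly dismiss the bacteriocin as useless. The protein must also leave the cell, and no dedicated lysis gene is known for it. Desiccation supplies an exit, probably through cell death, although it raises expression only mildly.

The order of operations matters most. First, the competitor is grown 1:1 with producer or mutant for 16 hours at 28°C, on filter discs over King's B with a soft overlay containing 1 mM CaCl₂. Next, the discs alone spend four hours at room temperature in air equilibrated with saturated MgCl₂. Roughly one producer in a hundred should survive. Finally, the unrinsed discs are incubated on fresh plates until 48 hours after inoculation. Counting before this recovery misses the effect.

Suppression is expressed as log10(competitor CFU with mutant / competitor CFU with producer), which separates bacteriocin action from death by desiccation. Undried controls should lie near zero, and producer and mutant should rebound equally. Support comes from a single strain pair, and drying may also concentrate the protein or aid its uptake.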